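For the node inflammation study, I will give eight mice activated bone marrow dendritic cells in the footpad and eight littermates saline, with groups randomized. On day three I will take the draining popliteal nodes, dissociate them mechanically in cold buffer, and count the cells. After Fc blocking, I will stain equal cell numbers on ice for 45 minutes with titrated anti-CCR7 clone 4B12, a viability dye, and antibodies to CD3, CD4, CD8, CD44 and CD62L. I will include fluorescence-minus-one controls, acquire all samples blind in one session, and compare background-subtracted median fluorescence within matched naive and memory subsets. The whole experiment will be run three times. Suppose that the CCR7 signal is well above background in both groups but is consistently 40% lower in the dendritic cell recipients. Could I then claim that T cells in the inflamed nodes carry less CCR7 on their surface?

A consistent 40% drop is unlikely to come from handling or instrument drift, given randomization, blind acquisition in one session and three repeats. Comparing matched subsets largely removes the effect of a shift from naive to memory cells. Equal cell numbers keep the antibody supply comparable, mechanical dissociation avoids enzymatic damage to the receptor, and the fluorescence-minus-one controls allow for changed autofluorescence. I would believe that less antibody had bound.

Does less bound antibody mean less receptor? Activated dendritic cells produce CCL19, and inflammation alters the node's own chemokine supply, so the two groups of T cells may arrive with different amounts of ligand on their CCR7. Clone 4B12 can block receptor function, which makes interference between antibody and chemokine a real possibility, although findings on such masking vary from lab to lab. My cells remain cold from dissociation onwards. That preserves surface receptor levels, but it also slows the release of bound ligand. Titration on ordinary cells would not show whether the antibody can reach an occupied receptor.

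If more receptors were occupied in the recipients, I could lose 40% of the signal with no loss of surface protein, and every repeat would reproduce the error. CCL19 also drives internalization, so a real reduction is entirely plausible, perhaps alongside masking. My measurement cannot separate the two. Staining at 37 °C would not resolve them either, because warming allows internalized receptors to return while ligand comes off.

I would therefore give an aliquot from each node a brief, cold acid wash to remove bound chemokine before staining. To validate it, I would load control cells with CCL19 on ice, where internalization is negligible, and check that any lost staining is restored by the wash without harming the signal on unloaded cells. If the gap between groups survived a validated wash, I would claim less surface CCR7, and if it closed, I would attribute it to occupancy. I cannot confidently predict which will happen, so on the present design I would report only reduced surface staining with 4B12.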